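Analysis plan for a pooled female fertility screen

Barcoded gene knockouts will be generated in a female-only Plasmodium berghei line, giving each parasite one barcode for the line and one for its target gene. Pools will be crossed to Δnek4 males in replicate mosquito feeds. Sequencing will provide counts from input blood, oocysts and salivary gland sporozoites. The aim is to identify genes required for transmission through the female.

Standard scoring compares mosquito and blood frequencies, but overlooks harm from the male-sterility mutation after fertilization. We will therefore first pilot the line, calculating background reads divided by background plus target reads at every stage in every replicate. This share should remain near 50%. If it drops, or varies much more than in blood, we will replace the line. We will begin with Δhap2, because Δmap2 can look steady in blood yet run low and erratic at both mosquito stages. Since evidence is limited, Δhap2 must also pass through to glands.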